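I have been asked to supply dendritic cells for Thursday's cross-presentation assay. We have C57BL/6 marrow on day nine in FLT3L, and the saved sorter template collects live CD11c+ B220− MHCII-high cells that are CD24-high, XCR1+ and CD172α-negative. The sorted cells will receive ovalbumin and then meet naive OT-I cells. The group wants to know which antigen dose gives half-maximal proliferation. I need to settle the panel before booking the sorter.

The usual approach is to trust high MHCII and subset markers, which fails when sorting cDC2s from these cultures. CD115+ CX3CR1+ precursors, which capture antigen avidly but prime poorly, can fill half of the CD24-low CD172α+ gate. If I wanted cDC2s, I would have to select CD115− CX3CR1− cells.

But our template collects CD24-high XCR1+ CD172α-negative cells. Those are cDC1s, and the mixed cDC2 gate is already left out. I will keep the panel, check purity after sorting as usual, and run the ovalbumin titration.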